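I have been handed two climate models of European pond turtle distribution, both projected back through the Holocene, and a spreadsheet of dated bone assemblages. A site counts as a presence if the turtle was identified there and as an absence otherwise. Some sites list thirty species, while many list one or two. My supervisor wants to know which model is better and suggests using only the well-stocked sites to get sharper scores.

Rich fossil sites, even those without turtles, can cluster where models predict suitable habitat. Dropping poor sites would then remove easy true negatives along with missed presences, so specificity, the true skill statistic and AUC could fall while sensitivity and precision rise. Evidence for this is thin, so I will compare the shares of rich and poor sites predicted suitable, separately for presences and absences. With thresholds fixed on modern data, I will score everything, then raise minimum richness stepwise towards five, stopping if either class becomes scarce. What matters is whether the same model keeps winning.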